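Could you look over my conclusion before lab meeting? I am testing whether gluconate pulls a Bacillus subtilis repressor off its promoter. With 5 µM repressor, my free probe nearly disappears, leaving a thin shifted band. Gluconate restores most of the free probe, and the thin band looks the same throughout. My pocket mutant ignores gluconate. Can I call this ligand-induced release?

Your shifted band never weakens, so the recovered DNA comes from elsewhere, possibly precipitate that gluconate prevents. That would also require gluconate binding, so your mutant cannot exclude it.

Quantify free, shifted, well and smeared signal separately against the DNA-only lane's total, counting the remainder as missing. Recovery from well or missing signal suggests solubilization. Then spin out precipitate, adjusting conditions if much pellets, and measure Kd in solution with no ligand, saturating gluconate and a nonbinding analogue. Claim release only if Kd rises clearly beyond replicate error and the analogue's effect.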